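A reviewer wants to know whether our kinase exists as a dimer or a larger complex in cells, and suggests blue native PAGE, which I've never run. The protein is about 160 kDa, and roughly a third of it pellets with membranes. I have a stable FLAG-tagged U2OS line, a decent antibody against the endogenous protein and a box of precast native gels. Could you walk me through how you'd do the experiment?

I'd use parental U2OS and your endogenous antibody, keeping the FLAG line for confirmation because overexpression can drive oligomerisation.

Lyse a fresh 10 cm dish in 200 µl of 50 mM Bis-Tris pH 7, 50 mM NaCl, 10% glycerol, inhibitors and 1% digitonin to include the membrane pool. Try 1% dodecyl maltoside alongside. After 30 minutes on ice, spin at 20,000 g for 30 minutes, and check the pellet for unextracted kinase. Add Coomassie G-250 to 0.25% and load 20 µg unheated, alongside native markers and an SDS-denatured aliquot as a monomer reference.

Check that your gels are Bis-Tris, ideally 3 to 12%. Run cold at 150 V with 0.02% G-250 in the cathode buffer, changing to 0.002% a third of the way down, since excess dye hampers transfer. Transfer to PVDF, fix in 8% acetic acid, mark the ladder and destain in methanol before blocking. If your antibody sees nothing, try soaking the gel in SDS buffer before transfer.

Detergent and shape distort apparent mass, and a 320 kDa band could be one kinase plus partners. To show self-association, check whether the FLAG kinase pulls down a differently tagged copy. If you get only smears, use in-cell crosslinking followed by SDS-PAGE.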